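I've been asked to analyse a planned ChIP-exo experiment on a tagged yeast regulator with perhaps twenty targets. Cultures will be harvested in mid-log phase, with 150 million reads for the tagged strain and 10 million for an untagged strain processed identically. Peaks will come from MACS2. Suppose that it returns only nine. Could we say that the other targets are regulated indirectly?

The obvious worry is nonspecific pulldown, but the untagged strain controls for that. What bothers me is comparing two measurements of such different sizes through a correction factor. Multiplying a big dataset down isn't guaranteed to reproduce a small one, and I can't assume that the same things will cross a threshold.

Our gap is fifteenfold. In ordinary ChIP-seq with few sites, MACS2's internal scaling can leave roughly half the peaks that subsets near the control's depth reveal. Nobody has established why, and the evidence is narrow, so I can only suspect it for ChIP-exo. If it carries over, we would be labelling direct targets as indirect.

So nine peaks wouldn't support the claim until I'd tested this. I'll take five random tenths of the tagged reads, 15 million each, before removing duplicates. I'll call each against the untagged strain at q = 0.05, keeping the full run only as a diagnostic. Next I'll relax to p = 0.001 with `--scale-to large`, and run irreproducible discovery rate analysis on every pair. Peaks consistently passing 0.01 should match the strict subset calls if that list is reasonably complete. I'll also inspect the tracks at each remaining target before proposing indirect regulation.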